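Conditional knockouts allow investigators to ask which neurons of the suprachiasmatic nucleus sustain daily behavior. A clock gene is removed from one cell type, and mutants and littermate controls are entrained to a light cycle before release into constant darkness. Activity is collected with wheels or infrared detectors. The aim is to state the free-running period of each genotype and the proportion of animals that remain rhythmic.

Score the end of a roughly four-week recording separately from its beginning, and compare genotypes only within the same assay and days. For each animal, calculate chi-square periodograms over two equal windows, such as ten days each, with the later one including the final week. Report the share that is rhythmic in each, and use actograms to locate any loss. Controls should remain rhythmic in both windows, and mutants must be active enough to assess.

Short recordings miss delayed failure, and whole-record statistics can hide it. Deleting Bmal1 from vasopressin neurons, for example, ordinarily leaves a weak home-cage rhythm, yet wheel rhythms fail in most animals after about 10–20 days. A wheel should thus never be presumed to reinforce an impaired clock. By contrast, a robustly rhythmic mutant, such as one lacking casein kinase 1 delta in those neurons, shows similar period lengthening in either assay.

Results are not uniform across laboratories. Test your own line by logging temperature or motion alongside running, preferably with an additional group housed without wheels.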